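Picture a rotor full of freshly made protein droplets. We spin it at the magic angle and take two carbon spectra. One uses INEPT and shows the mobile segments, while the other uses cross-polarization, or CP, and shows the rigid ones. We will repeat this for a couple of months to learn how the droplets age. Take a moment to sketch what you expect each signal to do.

Most people draw mirror images, with CP climbing from zero and INEPT sinking to a floor. But CP can be substantial within hours. And INEPT, after sagging a little, can climb for weeks with ever sharper lines, even once CP has gone flat. You need two independent curves.

How can that happen? A droplet can grow a solid shell and stay liquid inside, and that liquid protein probably tumbles faster as time passes. INEPT area goes roughly as the mobile population times exp(−tH/T2H − tC/T2C), where each ratio is a total transfer delay over a transverse relaxation time, for protons and then carbons. Faster tumbling lengthens those relaxation times, so fewer molecules can give you more signal.

So start recording immediately, continue past the CP plateau, and fit the signals separately. Measure both relaxation times and divide out that exponential before you count molecules. Use gels and microscopy to look for cleavage or dissolving droplets. Labs have had mixed results here, so test both sketches against your own sample.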